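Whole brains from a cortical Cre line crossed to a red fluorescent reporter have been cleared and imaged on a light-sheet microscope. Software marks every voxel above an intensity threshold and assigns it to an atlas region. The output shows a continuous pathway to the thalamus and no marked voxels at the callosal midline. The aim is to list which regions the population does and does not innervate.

Ordinarily, the detected pathway is taken to validate the threshold, but it validates it only for bundles. A voxel's signal is roughly axon count times brightness per axon, so bundles can pass while single fibers fail. In cortex, local labeling also masks incoming fibers. You must therefore brighten each axon and leave the target unlabeled. Make large, unilateral injections of strong Cre-dependent GFP virus, sampling several areas. Wait three to four weeks, verify the labeled somata, and inspect both the mirror cortex and the tract. Evidence on such misses is limited, so compare both channels yourself.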